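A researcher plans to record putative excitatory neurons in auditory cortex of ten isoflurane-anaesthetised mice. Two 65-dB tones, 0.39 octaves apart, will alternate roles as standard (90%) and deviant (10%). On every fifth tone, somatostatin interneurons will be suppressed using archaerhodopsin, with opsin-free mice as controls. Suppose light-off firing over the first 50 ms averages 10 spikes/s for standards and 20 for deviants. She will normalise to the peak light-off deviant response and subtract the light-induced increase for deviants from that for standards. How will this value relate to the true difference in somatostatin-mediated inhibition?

A firing ceiling could exaggerate the value by limiting increases to deviants, but only if those responses were near saturation. Here, 20 spikes/s is just one spike per 50 ms window, and cortical excitatory neurons can briefly fire several times faster, so there is ample headroom. Both increases are divided by the same number, which changes their scale but preserves their order. Swapping tone roles balances frequency preference, and opsin-free mice control for light alone.

The value should therefore track the true difference in how much the silenced interneurons suppress firing, expressed as a fraction of the peak deviant response. A positive value means stronger somatostatin-mediated suppression of standards.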